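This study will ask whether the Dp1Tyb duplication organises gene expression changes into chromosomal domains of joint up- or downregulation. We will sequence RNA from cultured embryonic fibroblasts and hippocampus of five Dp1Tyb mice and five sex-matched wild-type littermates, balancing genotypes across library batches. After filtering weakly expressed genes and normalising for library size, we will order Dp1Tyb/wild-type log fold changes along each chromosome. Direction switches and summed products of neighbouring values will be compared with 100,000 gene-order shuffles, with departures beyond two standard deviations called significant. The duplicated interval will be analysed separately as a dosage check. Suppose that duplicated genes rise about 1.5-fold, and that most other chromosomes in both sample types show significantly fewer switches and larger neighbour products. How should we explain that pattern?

Shuffling gene order tests whether neighbouring genes have more similar fold changes than randomly chosen genes. Neighbours often share enhancers, chromatin state and replication timing, so their expression tends to vary together between any two animals or cultures. A difference between two groups of five retains some of this variation, even if genotype does nothing. Averaging reduces its size but leaves its spatial correlation, and across hundreds of genes per chromosome, even weak correlation can exceed two standard deviations. Balancing library batches does not remove it.

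The pattern therefore shows local co-variation in expression, but cannot be attributed to Dp1Tyb. Comparing wild types with other wild types could well produce it too, in both sample types. The 1.5-fold rise confirms the expected dosage effect only within the duplication.

To test for a genotype effect, we will keep gene order intact and reassign genotype labels, recalculating both statistics outside the duplicated interval. Ten mice allow 126 distinct five-versus-five splits, although respecting litter and sex will reduce that number and may mean we need more animals. We will also compare groups within each genotype, using matched group sizes.

We will infer duplication-driven domains only if the true labelling gives stronger clustering than the relabelled comparisons, and the same regions shift in the same direction in independent animals. If it falls among them, ordinary co-expression of neighbours is a sufficient explanation.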